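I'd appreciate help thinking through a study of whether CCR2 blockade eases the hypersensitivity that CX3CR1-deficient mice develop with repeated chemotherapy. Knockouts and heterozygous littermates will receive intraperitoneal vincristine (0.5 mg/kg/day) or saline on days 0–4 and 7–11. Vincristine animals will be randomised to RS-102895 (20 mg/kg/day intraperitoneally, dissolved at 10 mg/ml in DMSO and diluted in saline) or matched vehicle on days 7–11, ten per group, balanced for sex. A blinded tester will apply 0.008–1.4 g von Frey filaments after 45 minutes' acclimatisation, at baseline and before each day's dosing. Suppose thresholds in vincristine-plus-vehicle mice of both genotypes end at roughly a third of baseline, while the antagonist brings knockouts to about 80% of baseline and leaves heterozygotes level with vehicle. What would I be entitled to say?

My first question would be whether RS-102895 simply dulls touch or withdrawal, since no saline animals receive it and it has some activity at α1-adrenergic receptors. To explain your result, though, it would have to more than double thresholds about a day after dosing, despite being short-lived, and do so only in knockouts. General sedation or numbness should also lift the heterozygotes, which are equally hypersensitive and do not move. That makes it an unlikely explanation.

The DMSO also deserves a look. Your stock delivers 2 ml/kg daily, roughly 50 µl per mouse, which can irritate the peritoneum and have analgesic or anti-inflammatory effects. However, the vehicle groups receive the same amount and end at a third of baseline in both genotypes. It could shift absolute thresholds somewhat, but cannot by itself produce the gap between drug and vehicle.

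Provided the genotype-by-treatment interaction supports it, you could say that RS-102895 given during the second vincristine cycle substantially reduces mechanical hypersensitivity in CX3CR1-deficient mice, with no detectable benefit in heterozygotes at this dose. That supports a greater dependence on CCR2 signalling when CX3CR1 is absent, although one antagonist does not prove the target or identify the cells involved. Describe the relief as partial, and use the day 7 pre-dose thresholds to choose your wording: it is reversal if the knockouts were already hypersensitive, and prevention if they were not.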